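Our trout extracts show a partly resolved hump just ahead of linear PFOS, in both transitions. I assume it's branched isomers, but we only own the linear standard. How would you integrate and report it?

I'd integrate the hump and the linear peak separately, quantify both against your linear curve, and report linear, branched and total PFOS. Branched isomers are very likely, since they elute just ahead of linear on C18 and you see both transitions.

- Draw one baseline under the whole cluster, with a vertical drop at the valley before the linear peak. Treat the hump as one group and use the same rule for every sample. If the valley isn't reproducible, integrate everything together and report only the total.
- Use the same labelled linear PFOS internal standard for both areas.
- Quantify on m/z 499 to 80 and confirm with 499 to 99. Isomers fragment differently, and 99 tends to underestimate the branched ones, so don't reject the hump for missing the linear ion ratio.
- Make sure the acquisition window covers the whole cluster.

The one interference worth checking in fish is taurodeoxycholic acid and its isomers, especially in liver or whole-body samples. These bile acids give 499 to 80 but not 99, so they can inflate a real branched signal. Add 498 to 124 for a few extracts and look for a coeluting peak, particularly where the 80 to 99 ratio is unusually high. If there is one, use graphitised carbon cleanup or change the gradient to move it away. Failing that, quantify on 99 and state the likely low bias.

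For the report, you could write: "Branched PFOS isomers were tentatively identified by retention time and two transitions, and estimated as a group using the linear PFOS response. Total PFOS is the sum of linear and branched isomers." Use the total against limits such as the EU food maximum levels, and check that your standard's concentration is expressed as the anion or acid, not the salt.

When you next order, get a certified linear and branched mixture. One injection will confirm the retention pattern and show how biased your estimate is.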